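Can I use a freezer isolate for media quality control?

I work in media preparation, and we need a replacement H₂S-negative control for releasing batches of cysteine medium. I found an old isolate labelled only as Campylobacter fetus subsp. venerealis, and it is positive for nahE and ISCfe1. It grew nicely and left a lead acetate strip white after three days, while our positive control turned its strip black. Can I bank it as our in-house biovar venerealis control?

You need more than that reading before you bank it. Something like 20% of intermedius isolates give exactly that result on day three. Your positive control shows that the medium works, but says nothing about how quickly this isolate reacts. If you adopt a slow producer, it may later blacken strips and make you reject perfectly good batches.

Run the candidate for a full five days at 37 °C in a sealed microaerobic container, alongside uninoculated medium to help reveal contamination. Most slow producers declare themselves within that time. If its strip blackens and the blank stays clean, it is intermedius, and you need another candidate.

If the strip stays white, do the L-cysteine transporter PCR. Bank the isolate if you get the 310 bp product, which reflects the deletion in biovar venerealis. Reject it if you get 714 bp, because an isolate with a complete transporter can still fail to mark the paper.

Put both readings and the PCR result on the stock record. This timing has had little validation, so check it against PCR again if you change your medium.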